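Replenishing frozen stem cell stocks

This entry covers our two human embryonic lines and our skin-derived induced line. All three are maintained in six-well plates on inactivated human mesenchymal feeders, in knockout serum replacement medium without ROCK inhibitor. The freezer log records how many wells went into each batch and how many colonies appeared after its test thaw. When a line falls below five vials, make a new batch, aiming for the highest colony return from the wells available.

Colony return depends on how many units are frozen as well as how well each survives. On these feeders, numerous fragile single cells can therefore outyield the collagenase clumps preferred elsewhere.

1. Grow cells without added bFGF for several passages, because the advantage applies to adapted cultures.
2. Wash with PBS and apply 1 ml of Accutase per well at 37°C. Check at about nine minutes, since the best time is unsettled.
3. Pipette gently, add about 4 ml of medium and strain to remove remaining aggregates.
4. Count, pellet for five minutes at about 200 × g and freeze by our DMSO procedure. Put one well in each vial so that yields are comparable.
5. Recover on fresh mesenchymal feeders with no bFGF at any stage, because it suppresses single-cell recovery here.
6. Before each line's first full batch, thaw matched single-cell and clump vials in triplicate, as the evidence is limited. Score undifferentiated, alkaline phosphatase-positive colonies around day 12. Divide the mean by the fraction of a harvested well seeded, which corrects for unequal plating.
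7. Confirm pluripotency markers and karyotype, because abnormal clones can be selected.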